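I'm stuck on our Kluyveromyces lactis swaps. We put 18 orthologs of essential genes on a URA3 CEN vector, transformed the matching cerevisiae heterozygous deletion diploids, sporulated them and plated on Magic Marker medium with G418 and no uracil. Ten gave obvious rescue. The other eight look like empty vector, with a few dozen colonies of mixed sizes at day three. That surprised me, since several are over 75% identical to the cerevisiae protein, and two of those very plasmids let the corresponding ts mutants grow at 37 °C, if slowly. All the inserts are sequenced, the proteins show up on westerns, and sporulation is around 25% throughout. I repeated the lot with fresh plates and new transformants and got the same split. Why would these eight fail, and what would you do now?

My best bet is that several do complement and the Magic Marker plates are missing them. Your few dozen colonies are probably mostly diploid or aneuploid escapers, which can hide weak rescue. The slow ts rescue fits, although residual ts protein may be helping. Wrong dosage comes next, then true incompatibility with cerevisiae partners, which 75% identity does not exclude.

How much plating misses varies between labs, so check all eight by dissection, starting with the two ts rescuers:

1. Dissect at least 20 tetrads each on YPD and allow a week, noting ungerminated spores versus microcolonies. Recurring third or fourth survivors, even small ones, count as rescue if they are G418-resistant, Ura+ and die on 5-FOA.
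2. Dissect empty vector (at most two survivors) and each cerevisiae gene in the same vector alongside. If that gene also fails, blame the promoter, strain or assay.
3. Meanwhile, replate at 25 and 30 °C, with and without G418, for seven days. Look for a uniform class of small colonies absent from the vector plates. Fewer colonies than vector without G418 suggests toxicity or plasmid loss.
4. For tetrad negatives, do a plasmid shuffle. Cover the haploid null with the cerevisiae gene on URA3, introduce the ortholog, and spot on 5-FOA. Use a nourseothricin marker, since Magic Marker occupies LEU2 and HIS3. Growth points to a problem recovering spores.
5. Try a weaker promoter, a stronger one and a 2 micron vector, since a western band does not establish the right dose.

Confirm by PCR that rescued clones lack the native gene, and score orthologs that fail throughout as noncomplementing only where the cerevisiae control rescues.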